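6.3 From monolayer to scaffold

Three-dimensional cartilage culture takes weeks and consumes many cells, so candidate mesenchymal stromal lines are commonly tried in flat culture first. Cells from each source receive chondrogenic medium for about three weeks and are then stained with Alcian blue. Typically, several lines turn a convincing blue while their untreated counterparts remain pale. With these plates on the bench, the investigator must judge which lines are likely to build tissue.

A shortlist of the bluest wells may include lines that will make almost no cartilage. Such lines can stain about as deeply as productive ones, but their colour lies within the cells, whereas cartilage depends on material deposited outside them. Visual intensity, total stained area and extracted dye all add the two together. Expressing the result per cell leaves them combined, and pale controls offer no protection, since induction itself can bring on the cellular staining.

Location must therefore be established before amount. Use plates stained at pH 1, conceal their identities, and image them through 10× and 20× objectives before any extraction. Brightfield shows the dye, and phase contrast of the same field shows where each cell ends. Intracellular staining appears as blue cell shapes on a clear background. Matrix continues across the intervening spaces and beyond the cells. Assign each field to one of four classes: unstained, intracellular, extracellular or mixed. A dark aggregate could simply be stacked cells, and remains unresolved unless its border reveals matrix.

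A line qualifies only when its extracellular staining is reproducibly above that of its uninduced wells. Qualifying lines can be ordered as follows:

Score = fraction of induced fields with blue matrix − fraction of control fields with blue matrix

Scores within replicate scatter are tied. Group the results by tissue, preferring cord blood where equine neonatal lines tie, but never discard a matrix-depositing line for its origin alone. Proliferation is no guide. Spare cells can be used to compare COL2A1 and SOX9 against a common calibrator, which avoids being misled by fold changes from very low baselines.

The evidence behind this reading is modest, qualitative and entangled with tissue source. It supports flagging false positives, while the score and rankings within a source remain unvalidated. Verify the choice after 28 days in 3D using safranin O and type II collagen protein, with checks for type I collagen and mineral, ideally beside one rejected line. Where every line's stain proves overwhelmingly extracellular, ordinary extraction remains suitable.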